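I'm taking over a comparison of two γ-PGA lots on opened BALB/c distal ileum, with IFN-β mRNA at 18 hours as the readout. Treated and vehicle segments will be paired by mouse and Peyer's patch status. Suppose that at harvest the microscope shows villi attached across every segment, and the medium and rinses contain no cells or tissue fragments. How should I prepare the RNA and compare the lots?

The thing to ask is whether forceps will pick up all the tissue. They don't when an explant sheds its villi. After 18 hours of γ-PGA, shed villi show the IFN-β increase while the wall and patches left behind show no clear one, so pouring off the medium can turn a response into an apparent failure.

Here, though, the villi are still on the segments and the liquid is empty. Lifting out a piece collects everything there is to measure. A spin and a second extraction would add nothing.

I'll homogenize each segment promptly in lysis buffer, check the RNA, and measure IFN-β alongside a reference gene. Subtracting reference Cq from IFN-β Cq gives ΔCq, and each pair's fold change is 2^−(treated ΔCq − vehicle ΔCq). I'll keep the planned pairing and compare the lots within each segment type. Should either lot give a flat result, I can't blame discarded villi.

I'll go ahead with the ordinary harvest, one RNA sample per well.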